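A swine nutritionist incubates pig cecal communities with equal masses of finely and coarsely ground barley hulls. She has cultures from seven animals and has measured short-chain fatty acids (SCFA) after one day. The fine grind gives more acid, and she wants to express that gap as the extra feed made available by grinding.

Hulls supply both food and surface, so, roughly, gap = nutritional gain + physical gain. Inert particles isolate the second term: they can modestly increase SCFA, especially when fine, even over 24 hours in 5% glucose. That term stays hidden without something to ferment. Therefore, culture the same inocula with size-matched beads at several masses, including zero, all with equal glucose. Compare the fine-minus-coarse gaps for beads and hulls within animals, at similar surface area, treating subtraction as approximate. Evidence across laboratories is mixed, so check whether pig communities respond before crediting nutrition alone.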